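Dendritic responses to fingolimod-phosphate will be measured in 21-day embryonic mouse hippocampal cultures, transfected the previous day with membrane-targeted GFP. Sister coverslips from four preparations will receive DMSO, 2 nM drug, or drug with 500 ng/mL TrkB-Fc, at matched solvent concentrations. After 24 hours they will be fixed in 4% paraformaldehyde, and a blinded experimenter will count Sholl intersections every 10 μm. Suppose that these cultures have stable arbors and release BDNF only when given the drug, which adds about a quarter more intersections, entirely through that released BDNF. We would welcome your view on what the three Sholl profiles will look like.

The shape of the third profile depends on what TrkB-Fc has available to remove. If these neurons relied on a background supply of BDNF, the scavenger could shrink their arbors by itself, and that loss could cancel drug-induced growth and look like a specific block. It would have to remove roughly a fifth of the drug-treated intersections within a day to do so. Under your assumptions, however, the arbors are stable and no BDNF is released without drug, so there is no baseline support to withdraw. A TrkB-Fc-only coverslip would test that assumption in real cultures, but it does not affect this prediction.

The opposite concern is that some released BDNF escapes capture. At 500 ng/mL, TrkB-Fc is present at roughly a few nanomolar, whereas endogenous BDNF in culture medium is generally picomolar or lower. Some could reach receptors close to its release site first, but with this excess of a high-affinity scavenger present throughout treatment, I would expect any residual growth to be small.

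You should therefore see three curves of the usual shape, rising from the soma to a peak at proximal to intermediate distances and then declining towards the dendritic tips. The fingolimod-phosphate curve should lie above the DMSO curve, with about 25% more intersections in total, so a control total of 200 would become about 250. The gain need not be uniform across radii, and your assumptions do not fix where it will fall. The curve for drug plus TrkB-Fc should lie on or very near the DMSO curve, without dropping below it, because the scavenger removes the signal responsible for the extra growth and leaves the existing arbor intact.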